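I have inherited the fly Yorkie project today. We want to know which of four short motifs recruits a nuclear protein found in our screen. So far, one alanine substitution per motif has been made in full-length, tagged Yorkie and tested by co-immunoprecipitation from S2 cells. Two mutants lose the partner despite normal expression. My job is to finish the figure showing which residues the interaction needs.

I can't call either residue necessary yet. Yorkie is inhibited by phosphorylation at S168, and a distant substitution could raise that phosphorylation and prevent binding indirectly. I'll confirm the isoform numbering, then run wild type, S168A and all four mutations on both backgrounds. I'll blot the precipitates for Yorkie, partner and phospho-S168, dividing the last two by Yorkie. Singles get compared with wild type, and doubles with S168A. If phosphorylation rises and S168A restores binding, the effect is probably regulatory. Loss on both backgrounds suggests a contact, provided the protein folds.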